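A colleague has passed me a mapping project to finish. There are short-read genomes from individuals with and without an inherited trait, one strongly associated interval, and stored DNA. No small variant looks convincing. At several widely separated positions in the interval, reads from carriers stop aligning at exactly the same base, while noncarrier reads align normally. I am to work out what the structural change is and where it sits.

I am tempted to connect the positions into one large event. Yet a single stretch of DNA missing from the reference could produce several clusters. Its reads would attach to short repeat copies at undisturbed sites and be cut off where each match ends. Only carriers have those reads, so even perfect association cannot tell me which site has changed.

I will treat every position as a candidate, including those indicated by mates and supplementary alignments. The decisive job is to sequence across each one. I need primers in cleanly mapped flanks, long-range PCR with generous extension time, and long reads from contrasting genotypes. I will choose homozygotes where possible, since a short allele can swamp a long one. Wherever carriers match the reference, the site is probably intact.

Next I will assemble the altered allele, correct it with short reads, and place it in the reference by its flanks. After remapping the cohort, I will revisit every original cluster, especially the distant ones. All should clear. If any remains, I must look for an assembly mistake or an additional variant.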